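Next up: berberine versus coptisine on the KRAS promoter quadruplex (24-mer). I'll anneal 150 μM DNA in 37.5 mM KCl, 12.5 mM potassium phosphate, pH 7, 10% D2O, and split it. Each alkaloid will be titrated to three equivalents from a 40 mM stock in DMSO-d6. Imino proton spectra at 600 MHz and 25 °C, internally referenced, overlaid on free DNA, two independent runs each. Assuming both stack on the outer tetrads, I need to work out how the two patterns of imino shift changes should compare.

Each guanine in a tetrad gives one hydrogen-bonded imino signal, so a three-tetrad fold should show twelve, at roughly 10.5 to 12 ppm. A flat aromatic cation stacked on an end tetrad shields the protons beneath it through its ring current, moving them mostly upfield. The middle tetrad is farther away and usually responds less.

Could the DMSO contribute? Three equivalents is 450 μM, which from a 40 mM stock means about 1.1% by volume at the last point. That is far too little to disrupt a quadruplex in over 50 mM potassium at 25 °C, and any solvent shifts should be tiny beside those from stacking. It is deuterated, the spectra are internally referenced, and both titrations receive the same amount, so it will not alter the comparison.

Berberine and coptisine share the same cationic protoberberine core. They differ only at one end, where berberine has two methoxy groups and coptisine has a second methylenedioxy ring. Their ring currents should therefore be much alike.

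I expect closely similar patterns, with the largest changes, mainly upfield and roughly tenths of a ppm, at the 5′ and 3′ tetrads and smaller ones in the middle. Peaks may broaden partway through, then settle as both ends fill. Individual shifts may differ with ligand orientation or affinity, and the duplicate runs will show which differences are reproducible, but the same guanines should dominate both overlays.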